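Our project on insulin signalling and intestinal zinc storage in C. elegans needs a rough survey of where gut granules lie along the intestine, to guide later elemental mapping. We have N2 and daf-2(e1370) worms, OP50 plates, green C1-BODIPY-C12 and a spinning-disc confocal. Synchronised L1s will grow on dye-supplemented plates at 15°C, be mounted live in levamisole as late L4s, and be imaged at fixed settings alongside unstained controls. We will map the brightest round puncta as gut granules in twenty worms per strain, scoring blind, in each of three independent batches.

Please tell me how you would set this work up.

My main hesitation is whether a bright green punctum means the same thing in both strains. Ingested C1-BODIPY-C12 accumulates in gut granules, but it is a fatty acid analogue and also enters lipid droplets, which are round and overlap with granules in size. Granules may well be the brightest objects in N2. However, daf-2 worms tend to store more fat and may take up dye differently, so the same brightness rule could select a different mixture of organelles. Growth at 15°C should soften that difference, though I would not count on it disappearing. You could then direct your elemental mapping towards fat stores while believing that the granules had shifted.

The unstained controls cannot settle this, because they show how much signal comes from the dye without showing which compartment holds it. Fixed settings, blind scoring and three batches would reproduce the misidentification faithfully. Fortunately, gut granules have their own blue autofluorescence, which lipid droplets essentially lack.

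I am less concerned about the rest. Picking late L4s by morphology allows for slower daf-2 development, and 15°C should largely prevent dauer entry. Levamisole is common to both strains and unlikely to rearrange granules during a short session. Twenty worms per strain per batch is ample for a rough survey.

I would keep your design and add a 405 nm excitation, blue emission image to each stack, counting puncta as granules by that autofluorescence instead of by green brightness. Take it first, in freshly mounted, healthy animals, since dying worms flood the intestine with blue signal, and use your existing unstained worms to set the exposure. If the brightest green puncta coincide with blue ones in both strains in the first batch, your original rule is adequate for the remaining two. Otherwise, build the map from the blue channel.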